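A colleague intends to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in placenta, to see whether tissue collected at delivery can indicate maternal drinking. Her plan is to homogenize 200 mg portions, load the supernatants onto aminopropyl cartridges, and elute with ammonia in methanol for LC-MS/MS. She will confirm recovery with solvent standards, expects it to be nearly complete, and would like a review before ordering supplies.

Eluting everything with ammonia in methanol is the customary choice, but a test on standards cannot reveal what else comes off the cartridge. With meconium, this eluent leaves large interferences despite its excellent recovery of pure compounds. That is a reason to check placenta.

I would start from the meconium procedure for CHROMABOND NH2. Extract lipids into hexane, load that layer on a hexane-conditioned cartridge, and elute with dichloromethane. Recondition with methanol and 1% aqueous formic acid, apply the acetonitrile/methanol supernatant, rinse with methanol, and dry. Take off EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Practical experience with meconium is that EtG and impurities stay put. Wash impurities away with 1 mL each of 1% methanolic formic acid and methanol, dry, and recover EtG with 1 mL of 3% methanolic formic acid. Evaporate the fractions apart and calibrate in matrix.

She should run spiked placenta beside spiked meconium and assay every fraction for both analytes and interferences. If EtG appears in the 1% wash, weakening it is the first thing to try. I recommend approval once placenta holds up in both recovery and cleanliness.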